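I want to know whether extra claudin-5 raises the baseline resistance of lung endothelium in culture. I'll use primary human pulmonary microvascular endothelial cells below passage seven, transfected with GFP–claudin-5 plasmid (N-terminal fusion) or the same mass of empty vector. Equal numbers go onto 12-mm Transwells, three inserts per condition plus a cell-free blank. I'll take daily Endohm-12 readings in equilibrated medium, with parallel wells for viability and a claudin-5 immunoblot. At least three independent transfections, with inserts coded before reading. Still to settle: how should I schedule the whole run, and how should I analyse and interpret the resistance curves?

If I imagine a misleadingly flat result despite good viability and a strong blot, what went unseen? The fusion might have stayed inside the cells. But an N-terminal tag leaves claudin-5's C-terminal ZO-binding motif free, and such fusions generally reach junctions. Retention would have to be nearly complete to erase the effect, which seems unlikely. A look at junctional GFP will confirm delivery.

The blot also can't show whether enough cells express the protein once the monolayer seals. Current takes the leakiest paths, so sparse or fading expression would dilute the effect. That is more plausible in primary cells, but dense seeding and counting green cells make it manageable.

I'd transfect on day zero, seed equal viable numbers at confluent density on coated inserts by day one, and read daily through day five or six, always before feeding. I'd take the blot, viability and GFP images around day three, and fix roughly days two to four as the primary window, adjusted beforehand to when these cells normally plateau.

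For analysis, I'd subtract the coated blank, multiply by 1.12 cm², and average the inserts within each transfection. I'd compare window means paired by transfection, without normalising to the first reading, which may already contain the effect. I expect a modest rise that fades with expression. A reproducibly higher plateau would mean extra claudin-5 raises baseline resistance, whereas an earlier rise to the same plateau suggests faster sealing. A flat result is informative only with widespread junctional GFP.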